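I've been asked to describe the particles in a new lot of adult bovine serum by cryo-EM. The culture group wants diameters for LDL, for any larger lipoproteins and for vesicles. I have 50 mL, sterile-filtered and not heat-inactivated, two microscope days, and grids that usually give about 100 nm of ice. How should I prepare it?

The smallest thing on that list has to be outlined amid a huge excess of still smaller molecules. Whenever an image collapses a slab onto a plane, everything above and below a target lands on top of it. The overlap grows with concentration and thickness, and a modest target can be lost while a big one still stands out.

My slab is the ice, and serum is full of albumin. For undiluted human plasma at this thickness, about fourteen albumins overlap each LDL. Bovine serum may differ, but I suspect I'd miss LDL and hand over a distribution shifted towards large particles.

A quick spin on a 100 kDa filter is tempting. With human plasma, though, immunoglobulins and some albumin survive the washes, leaving discernible VLDL, the odd small vesicle and merely putative LDL. Size exclusion on a 35 nm column gives a clean background, but depletes LDL too.

So I'll divide the serum. One portion goes through that column for vesicles and large lipoproteins. With another I'll pilot density ultracentrifugation for LDL, and size it separately. Before trusting any filtered serum for LDL, I'll image the same amount of purified LDL in buffer and in the retentate. If the spike is harder to see in the retentate, its 18–25 nm candidates stay out of my size table.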